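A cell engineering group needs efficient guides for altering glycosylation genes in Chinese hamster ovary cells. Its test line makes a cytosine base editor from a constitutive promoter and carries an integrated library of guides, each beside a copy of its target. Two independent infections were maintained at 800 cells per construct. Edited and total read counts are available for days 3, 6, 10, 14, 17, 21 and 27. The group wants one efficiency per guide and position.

Start with what a read samples. Let a(t) be the share of cells with active editor and e(t) the edited fraction among them. If the remaining cells are mostly unedited, measured editing is approximately a(t) × e(t).

Permanent edits push e upward, which makes the last harvest look best. But if active cells grow more slowly by a rate s, their odds, a/(1 − a), shrink as exp(−st). The product can therefore peak and fall. Cell number appears nowhere, so coverage cannot rescue it, and small differences in s increasingly separate cultures.

The useful harvests thus lie around the peak. Expect roughly days 10–17, with possible decline from three weeks. This cost is unproven and the timing comes from one human line, so plot mean editing at positions 4–8 in the hamster cells, using guides with at least 100 reads throughout. Retain consecutive near-maximal days whose replicates and neighbors agree, including later ones if stable.

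Those days estimate nearly the same proportion, so their counts add. Within each infection, efficiency = summed edited reads / (summed total reads × correctly paired fraction), where early guide-target sequencing supplies the pairing term. Compare infections by correlation and mean squared difference before merging.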